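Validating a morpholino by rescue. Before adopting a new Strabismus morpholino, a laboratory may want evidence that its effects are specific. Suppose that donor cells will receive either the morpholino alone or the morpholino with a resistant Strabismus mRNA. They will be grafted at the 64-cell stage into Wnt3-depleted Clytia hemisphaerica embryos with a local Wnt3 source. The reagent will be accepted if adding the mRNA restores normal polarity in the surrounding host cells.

A rescue can be judged only when the defect being scored comes from the knockdown. In these embryos, very roughly a third of grafts integrate badly and stand out from the surface as rosettes. They act as aboral poles and reorient the host even with Strabismus intact. Counting them can make a successful rescue look incomplete, while a chance shortage of them in the mRNA group can suggest a rescue that never occurred.

Begin by adding a matched control group, grafted in the same way without the Strabismus knockdown. Then classify every graft before measuring polarity. Acquire cortical actin z-stacks from uncompressed embryos and view each graft from the side against ungrafted epithelium. Report how often each treatment produces protrusions, rosettes and elongated border cells, and remove protruding grafts from the comparison.

Position must be considered next. Strabismus knockdown does not reverse neighbours near the Wnt3 source, so a graft there can look rescued whether or not the mRNA works. Retain only distant grafts.

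For the surrounding cells, subtract basal body coordinates from apical centroid coordinates to obtain Δx and Δy. The direction is atan2(Δy, Δx), which is normally aboral because the basal body lies orally. Classify cells with offsets below 1 µm as unpolarised. Obtain circular means for the oral, lateral and aboral sides of each graft, and compare treatments with the embryo as the unit of replication.

The defect to be rescued is a break in continuity at the border, with aboral neighbours reversed and the others unaffected. Polarity that converges on the graft and crosses its border smoothly is the rosette pattern. Flush controls should show neither. Where they do disturb the host, injecting morpholino and tracer into one blastomere of a 16-cell embryo is a workable alternative, although it is not known to be superior.

Accept the rescue as evidence of specificity when, among flush grafts far from the source, the morpholino reverses aboral neighbours and the mRNA returns them to the control direction.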